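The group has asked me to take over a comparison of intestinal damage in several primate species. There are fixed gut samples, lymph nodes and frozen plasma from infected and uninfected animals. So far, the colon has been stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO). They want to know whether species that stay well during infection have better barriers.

I should anchor every species and tissue to its own uninfected baseline, then ask whether infection shifts it beyond ordinary variation between animals. Ranking raw staining could reverse the answer. Healthy African green monkeys have more colonic LPS and MPO than healthy rhesus, reaching the levels of some with chronic SIV, although their epithelium is whole and their peripheral nodes are nearly clean. Their phagocytes might retain and tolerate LPS, but that is untested, and I cannot assume other resistant species behave alike.

For both markers, I will average 100 × positive area / tissue area across 9–12 fields at 200×, with chronically infected rhesus as my positive control. To see the barrier itself, I need claudin-3 on three or four stitched stretches at 100×, scored as 100 × damaged length / total length. To follow spread, I need LPS and E. coli stains in both colon and axillary node. Matched plasma LPS, soluble CD14 and intestinal fatty acid-binding protein will provide a cross-check.

I will conclude that a barrier has failed where increased staining, epithelial breaks and distant spread coincide.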